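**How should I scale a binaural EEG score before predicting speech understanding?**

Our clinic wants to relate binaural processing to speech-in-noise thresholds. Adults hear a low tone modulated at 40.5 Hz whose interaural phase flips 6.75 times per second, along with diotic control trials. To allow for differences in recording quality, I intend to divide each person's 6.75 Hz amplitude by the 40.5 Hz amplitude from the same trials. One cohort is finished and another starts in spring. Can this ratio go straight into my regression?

Check the denominator first, because it may contain part of the response in your numerator. The flips evoke a nonsinusoidal waveform whose sixth harmonic lands on 40.5 Hz. You would be dividing by sqrt(A² + H² + 2AH cos φ), where A is the envelope response, H is that harmonic and φ is the phase between them. The error could therefore vary with binaural ability and distort your slope.

You might expect flips to shrink the denominator, as isolated phase changes can briefly suppress it. With periodic flips like yours, modest inflation is more likely.

For spring, the most useful change is to modulate at 81 Hz. Little harmonic energy should remain that high, making the envelope response a safer quality check across conditions. The flip response itself may grow, without necessarily gaining in signal-to-noise ratio, so do not pool raw scores across cohorts. Also interleave the controls and give them phase jumps of the same size, identical in both ears, to match monaural disruption.

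For the finished cohort, proceed as follows.

1. Form eight-second epochs, each holding 54 flips, and average their complex spectra before taking magnitudes. Longer epochs cannot resolve the overlap.
2. Examine every multiple of 6.75 Hz in both conditions, especially 33.75 and 47.25 Hz.
3. Set those two dichotic peaks against the dichotic-minus-diotic difference at 40.5 Hz, rather than against the full peak. Comparable sizes make contamination credible. You cannot correct it by subtracting their heights, because φ is unknown.
4. If it is credible, use diotic trials for any envelope measure in your model, including a denominator. Represent recording quality by noise in nonharmonic bins and the proportion of rejected epochs.

This check cannot prove the cause, since rhythmic modulation of the envelope response also creates neighboring peaks. The expected increase rests on limited evidence, mostly from older listeners with a 500 Hz carrier and one mastoid channel, so confirm its direction in your own data.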